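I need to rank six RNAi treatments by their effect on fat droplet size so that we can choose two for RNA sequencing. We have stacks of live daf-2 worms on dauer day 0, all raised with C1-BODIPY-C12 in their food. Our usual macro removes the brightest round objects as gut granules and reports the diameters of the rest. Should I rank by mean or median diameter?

Fix the macro before ranking, because it is probably deleting your droplets. Its exclusion suits late non-dauer larvae, whereas the bright objects in fresh daf-2 dauers are mostly lipid droplets.

Raise daf-2 alongside granule-deficient daf-2; glo-4, matching labelling, dauer age and acquisition. If both show the bright pattern, rerun the stacks with those objects included, take a median diameter per worm, and rank treatments across replicates. If the double mutant loses the pattern, the objects were probably granules, so base your ranking on fixed BODIPY staining.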